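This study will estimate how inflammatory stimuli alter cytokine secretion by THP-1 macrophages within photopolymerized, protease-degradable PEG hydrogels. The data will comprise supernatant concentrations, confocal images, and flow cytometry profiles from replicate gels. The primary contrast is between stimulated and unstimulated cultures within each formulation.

Conventionally, macrophages are differentiated on plastic, embedded, and analyzed per cell seeded, but many may die under polymerization conditions that are harmless to monocytes. Cell loss would then be misread as reduced secretion.

We will therefore encapsulate undifferentiated monocytes and apply 200 nM PMA to the finished gels for 72 hours, washing before stimulation. Cytokine amounts will be divided by viable cell counts. Since the advantage of this sequence is inconsistent across laboratories, we will verify survival on days 1, 3, and 7, along with CD11b and CD68 acquisition, in every formulation.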